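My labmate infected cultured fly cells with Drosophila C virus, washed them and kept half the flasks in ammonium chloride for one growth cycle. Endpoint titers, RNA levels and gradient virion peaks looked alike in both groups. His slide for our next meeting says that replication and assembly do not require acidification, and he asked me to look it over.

Most people would first repeat the experiment with more flasks or more drug. Both options retain its main weakness, which is that treatment always begins at the outset. A concentration that looks harmless on that schedule can slash titer, RNA and new capsids when it arrives in the middle of exponential growth. His three assays could all be missing the same effect, although whether this virus behaves that way remains to be tested.

I would keep the dose and move its arrival. Using his own single-cycle curve, he should assign flasks to begin treatment after washing, shortly before the climb, midway, as it ends and on the plateau. He should cluster additions tightly around the climb, change control media in parallel, harvest simultaneously and compare log10(treated/control) for titer and RNA. Vesicle pH measurements and a bafilomycin series would then help connect any drop to acidity.

For now, the slide should read, "Final yield was unchanged under continuous treatment, and the requirement for acidification remains open."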